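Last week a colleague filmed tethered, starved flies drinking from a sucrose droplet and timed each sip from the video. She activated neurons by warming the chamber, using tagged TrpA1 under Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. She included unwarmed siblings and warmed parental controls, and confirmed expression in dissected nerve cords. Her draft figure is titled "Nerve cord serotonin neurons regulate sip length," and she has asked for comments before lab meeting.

Dissect the brains as well, co-stain for the TrpA1 tag and serotonin, and count cells in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters of several flies. This genetic combination can leave a few neurons labeled in each, and a warm chamber activates them along with the cord. Images of cords alone cannot exclude them, and her controls address only temperature and genetic background.

The SEL cells matter especially because they occupy the position of known sugar-responsive neurons. Their influence on drinking is still conjecture, but they could plausibly account for a change in sucrose sips. Tethering and video scoring do nothing to remove that possibility.

Unless the brains prove blank, she should title the figure "Sip length during activation of Trh/tsh neurons in the nerve cord, SEL and PLP," and assign any lengthening to that whole set. A selective SEL driver would test the alternative directly. The original title becomes defensible once she removes brain expression, confirms its absence by staining and still sees the effect.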